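A binding screen is meant to find which bacterial extracts contain a protein that grips the signalling nucleotide pppGpp. Yet selective binders can fall just short of the hit threshold, probably because GTP-binding proteins raise the background. Retesting only the hits never brings them back.

Now think of counting mammary progenitors by the organoids they grow in gel. Some make clones too small to see, so their wells are scored empty until replating reveals them. In both cases, a pass mark suited to strong performers eliminates real but modest ones.

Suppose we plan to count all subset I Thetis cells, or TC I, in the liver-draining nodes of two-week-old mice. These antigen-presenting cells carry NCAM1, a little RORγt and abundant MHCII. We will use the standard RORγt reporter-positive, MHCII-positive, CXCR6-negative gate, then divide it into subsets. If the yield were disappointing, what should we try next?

Notice that we demand a signal our targets barely make. The reporter gate is our hit threshold, and the cells beneath it are our empty-looking wells. We could call this node poor in TC I after discarding them ourselves.

In mesenteric nodes at this age, that gate loses about 40–50% of TC I. You might propose RORγt fate mapping, but it leaves most of the lost cells unlabelled. So remove the RORγt requirement and count lineage-negative, CXCR6-negative, MHCII-high, NCAM1-positive cells. For liver-draining nodes the loss is only suspected, so examine the newly admitted cells: AIRE expression would support their identity, and sequencing them would be stronger evidence.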